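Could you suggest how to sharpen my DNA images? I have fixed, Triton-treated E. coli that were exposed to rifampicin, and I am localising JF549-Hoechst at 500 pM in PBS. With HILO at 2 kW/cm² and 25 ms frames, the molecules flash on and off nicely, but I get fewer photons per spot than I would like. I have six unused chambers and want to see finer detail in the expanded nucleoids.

Most people would turn up the laser and keep the PBS, reasoning that a probe which blinks by binding needs no switching buffer. It does work without one, but PBS leaves it dimmer than it could be.

Change the solution first. On the day, dissolve cysteamine (MEA) to 100 mM in 100 mM Tris with 10 mM NaCl, then bring it to pH 8.0. Leave out oxygen scavengers. Although thiols push many dyes into dark states, you should see brighter events of much the same length.

Use one chamber to confirm this. Record in PBS, wash three times or more, and record those cells again in the new solution, keeping your probe concentration, power and exposure. On unmerged data, compare photons per frame and nearest-neighbour (NeNA) precision. Make sure that events have not shortened and that their rate holds steady.

Then take 10,000–15,000 frames per field in the other five chambers and merge consecutive localisations. Support comes from complete recipes in fixed E. coli, so keep every ingredient. JF503-Hoechst benefits most, so your improvement may be smaller than its roughly doubled signal.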